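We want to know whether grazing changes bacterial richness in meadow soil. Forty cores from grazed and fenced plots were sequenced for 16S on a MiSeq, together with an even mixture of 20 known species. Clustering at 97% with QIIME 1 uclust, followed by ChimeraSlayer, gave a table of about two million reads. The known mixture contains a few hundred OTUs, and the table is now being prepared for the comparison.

Start from how reads arise. A taxon at fraction p in a sample of depth D yields about pD reads. At 50,000 reads, each mock member yields about 2,500, while a real soil organism at 0.02% yields ten. A chimera can also yield ten.

A cutoff sees only counts. In the mock, truth is abundant and error is mostly rare, so raising the cutoff until 20 OTUs remain appears to work. In soil, truth and error overlap, and that cutoff can delete many real taxa. The mock has no rare members to reveal this loss. It follows that filtering should stay mild and large surpluses should be fixed at their source.

1. Remove PhiX and other non-16S reads before clustering and chimera checking.
2. Drop OTUs with one or two reads overall, then provisionally those below 0.00005 × total reads, here 100.
3. Tabulate retained OTUs for every core and the mock at cutoffs on either side, with grazing labels hidden. Among N equally deep samples, an OTU confined to one needs N × 0.005% of its reads, here about 0.2%. Lower the cutoff if credible, locally abundant OTUs vanish.
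4. Confirm all 20 mock members and compare segments of the extras with their references. Mosaics indicate chimeras, and matches to soil libraries suggest contamination.
5. If the mock stays several-fold too rich, check contamination and replace uclust. It can leave hundreds of spurious OTUs, whereas UPARSE, mothur and denoisers usually leave far fewer.
6. Estimate leakage from foreign reads in the mock and treat trace detections cautiously, since an abundant OTU passes a whole-table filter wherever it leaks.
7. Rarefy to equal depth and check whether the grazing difference persists across cutoffs.

The 0.005% value is a convention and cannot itself be derived. True soil richness remains unknown, so report relative differences among identically processed samples.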